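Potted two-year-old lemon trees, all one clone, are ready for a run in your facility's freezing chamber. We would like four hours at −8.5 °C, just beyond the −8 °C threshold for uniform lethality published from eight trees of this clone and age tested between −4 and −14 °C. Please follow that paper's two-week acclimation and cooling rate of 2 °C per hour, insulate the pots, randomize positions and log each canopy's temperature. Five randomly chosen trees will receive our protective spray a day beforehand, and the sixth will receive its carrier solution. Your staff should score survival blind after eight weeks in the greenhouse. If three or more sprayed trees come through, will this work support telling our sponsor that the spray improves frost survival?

Survival of sprayed trees demonstrates protection only if unsprayed trees would have died in the same run. That expectation rests mostly on eight trees spread over a ten-degree range, so very few can have been tested near −8 °C. Even if two were tested there and both died, that would happen a quarter of the time with a true survival rate of 50%. The threshold is thus a rough estimate. Hardiness can also shift by a degree or more with water status and growth history, despite identical genetics and acclimation. A margin of half a degree leaves a real risk that untreated trees survive.

Uneven chamber temperatures could spare some trees, but randomized positions and canopy logging deal with that adequately. Root freezing could kill trees regardless of the spray, but insulated pots should prevent it over so short an exposure. Wetting could alter ice formation, but the carrier treatment matches it, and a day allows the leaves to dry.

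The comparison then falls on the single control. If the spray does nothing and three of the six trees survive, the chance that the control is among the dead is one half. Even with all five sprayed trees alive and the control dead, random assignment alone gives that arrangement one time in six. The proposed rule would also declare success if the control lived. Blind scoring cannot supply the missing estimate of untreated survival.

Three or more survivors would not support the claim to the sponsor, and that judgment is firm whatever the spray's true merit. The run should be enlarged to about ten sprayed and ten carrier trees, randomized together, in balanced batches if space requires, with success judged by the difference between groups. Six survivors against one, for example, would have a one-sided chance of about 3% with an inactive spray. Until that many trees are available, any result should be described to the sponsor as exploratory.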